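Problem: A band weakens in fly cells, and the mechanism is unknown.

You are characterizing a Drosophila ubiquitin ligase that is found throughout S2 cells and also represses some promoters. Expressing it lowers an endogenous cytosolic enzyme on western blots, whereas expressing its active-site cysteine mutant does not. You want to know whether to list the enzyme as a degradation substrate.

Hold off, because the mutation may have disabled repression too. Instead, fuse a nuclear export signal to the unmutated ligase. Check its location by imaging and fractionation, adjust wild-type expression to match, and compare target protein and mRNA with vector controls.

If export restores both, favor repression, provided that the fusion still lowers another substrate. If mRNA is at control levels but protein stays low, favor degradation, possibly alongside repression by wild type. The approach rests on limited parkin evidence and fails for nuclear degradation, so verify with half-life and promoter assays.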